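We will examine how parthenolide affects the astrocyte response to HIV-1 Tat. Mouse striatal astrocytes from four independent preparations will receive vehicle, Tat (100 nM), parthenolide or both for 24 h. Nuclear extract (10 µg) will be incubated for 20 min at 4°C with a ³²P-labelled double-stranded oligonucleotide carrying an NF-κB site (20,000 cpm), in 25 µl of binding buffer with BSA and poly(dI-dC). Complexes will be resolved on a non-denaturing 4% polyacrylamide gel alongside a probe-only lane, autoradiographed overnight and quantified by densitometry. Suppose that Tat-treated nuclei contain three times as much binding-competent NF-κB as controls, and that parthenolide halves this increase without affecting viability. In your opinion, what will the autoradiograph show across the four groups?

The autoradiograph should show a faint shifted NF-κB band with vehicle, a band about three times as intense with Tat, and an intermediate band, about twice control, with Tat plus parthenolide. Parthenolide alone will probably be at or somewhat below the vehicle level, depending on how much basal activity it suppresses. Free probe will run near the bottom of every lane, and the probe-only lane should have no shift.

With probe in excess and the film in its linear range, band intensity tracks binding-competent NF-κB. Halving an increase from one unit to three leaves two units. The complexes should migrate to the same position in all four groups, possibly as a doublet of different NF-κB dimers.

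Could proteins that bind DNA regardless of sequence be mistaken for NF-κB? To produce this pattern, they would have to escape the large excess of poly(dI-dC), co-migrate with NF-κB, rise with Tat and fall with parthenolide. That is unlikely. With equal protein loading, any residual nonspecific band should look similar across groups, leaving the expected pattern of roughly 1:3:2 for vehicle, Tat and combined treatment.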